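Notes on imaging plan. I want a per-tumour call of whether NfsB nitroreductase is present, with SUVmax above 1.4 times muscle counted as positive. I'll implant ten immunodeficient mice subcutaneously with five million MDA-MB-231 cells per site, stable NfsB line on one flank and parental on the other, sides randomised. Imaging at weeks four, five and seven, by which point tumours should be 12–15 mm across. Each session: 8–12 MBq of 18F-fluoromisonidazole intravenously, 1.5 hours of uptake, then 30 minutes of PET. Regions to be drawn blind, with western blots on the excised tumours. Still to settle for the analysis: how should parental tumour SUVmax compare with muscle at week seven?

Parental tumours lack NfsB, but could their own reductases trap enough tracer to matter? Oxygen-insensitive mammalian activity should contribute little. The oxygen-sensitive route is the important one: ordinary cellular enzymes reduce fluoromisonidazole to a radical, which oxygen normally reoxidises. When oxygen is scarce, reduction continues and the products bind inside the cell. This is why the compound works as a hypoxia tracer, and it needs no unusual enzyme abundance.

Subcutaneous MDA-MB-231 tumours 12–15 mm across will very likely contain substantial hypoxic tissue, often around a necrotic centre. SUVmax will pick out the hottest part, while resting muscle stays well oxygenated. A ratio of 1.4 is also about the cutoff conventionally used to identify hypoxia with this tracer. Blinding and randomising sides cannot remove this signal, and the westerns would only reveal the false positives afterwards.

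Changes to the plan: image earlier, while tumours are small, and set the cutoff from the uptake of size-matched parental tumours at each session. Compare each NfsB tumour with its contralateral partner, and give pimonidazole before excision to map hypoxia. NfsB tumours may still be brighter, but individual calls will only be possible if the two distributions separate.

At week seven, expect parental SUVmax to be clearly above muscle, roughly 1.5–3 times as an estimate, so many or most parental tumours would be falsely called NfsB-positive.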